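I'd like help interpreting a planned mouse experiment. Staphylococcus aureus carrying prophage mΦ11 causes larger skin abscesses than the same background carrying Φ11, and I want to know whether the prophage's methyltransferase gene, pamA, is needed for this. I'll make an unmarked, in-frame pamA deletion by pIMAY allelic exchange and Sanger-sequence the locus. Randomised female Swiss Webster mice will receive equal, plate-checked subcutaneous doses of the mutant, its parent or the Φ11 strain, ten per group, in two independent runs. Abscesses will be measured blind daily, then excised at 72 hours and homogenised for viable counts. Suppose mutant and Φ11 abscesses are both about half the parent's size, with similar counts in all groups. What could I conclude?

The inference depends on whether the mutant differs meaningfully from its parent only at pamA. Allelic exchange involves repeated passage and single-colony picks, and sequencing the locus would miss changes elsewhere. A mutation in a regulator such as agr or sae could shrink abscesses without greatly altering counts.

To explain this result, however, a stray mutation would have to become fixed in the chosen clone, affect abscess formation and bring lesions to about the Φ11 level. Construction typically introduces none to a few changes across roughly 2.8 million bases, most of them irrelevant to virulence. Although agr variants can be favoured in culture, pIMAY avoids the high-temperature step that encourages such variants with older vectors. This explanation is possible but much less likely than an effect of the intended deletion. Complementation or an independent clone would settle it, since both mouse runs use the same mutant.

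Disruption of neighbouring genes is also unlikely, because an unmarked, in-frame deletion should preserve downstream expression. Recovering the expected sequence also shows that the prophage was not simply lost.

The reasonable conclusion is that pamA is needed for the larger abscesses conferred by mΦ11 in this model, accounting for essentially all of the measured difference from Φ11. Similar counts suggest that it increases inflammation or tissue damage without increasing bacterial burden at 72 hours. The experiment does not establish that pamA alone is sufficient, or that its methyltransferase activity is responsible.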